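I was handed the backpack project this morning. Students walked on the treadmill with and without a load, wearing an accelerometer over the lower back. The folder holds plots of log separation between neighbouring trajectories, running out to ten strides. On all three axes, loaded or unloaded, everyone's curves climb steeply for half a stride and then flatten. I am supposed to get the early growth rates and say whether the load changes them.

Can I use the customary one-step slope? I would hesitate if the rises ended at different times, as they do with force plates, where vertical force is finished within a stride and centre of pressure carries on well beyond it. Then I would consider fitting from 10% to 90% of each rise. But my plots all turn at half a stride, so one step covers the same phase everywhere. I will regress log separation on time from 0 to 0.5 stride and compare each student's loaded and unloaded slopes, axis by axis.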